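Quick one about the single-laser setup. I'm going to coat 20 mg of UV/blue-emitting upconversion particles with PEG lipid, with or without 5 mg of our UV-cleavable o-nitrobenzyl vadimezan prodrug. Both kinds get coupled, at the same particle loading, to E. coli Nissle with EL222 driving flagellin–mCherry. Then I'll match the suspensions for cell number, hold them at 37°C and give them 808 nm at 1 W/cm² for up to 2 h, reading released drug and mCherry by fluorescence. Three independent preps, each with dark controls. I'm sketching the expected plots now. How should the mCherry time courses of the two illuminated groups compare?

You'd expect the two curves to be much the same, since both groups have the same cells, particle loading and illumination, and so the same source of blue light for EL222.

What could separate them is the prodrug intercepting that light. It would have to absorb appreciably around 450 to 475 nm, though, and o-nitrobenzyl groups and vadimezan absorb mainly in the UV. A coating only nanometres thick will take very little of the blue, even after cleavage. The released material would otherwise have to impair the bacteria, but vadimezan targets host signalling, and the nitroso by-product forms gradually outside the cells, so a substantial effect is unlikely. Any laser warming is shared by both groups.

I'd draw two nearly overlapping mCherry curves, with a lag of roughly tens of minutes for expression and maturation, then a rise through 2 h, while the dark controls stay near baseline. The groups should separate on the drug release plot, with essentially the same mCherry induction in both.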